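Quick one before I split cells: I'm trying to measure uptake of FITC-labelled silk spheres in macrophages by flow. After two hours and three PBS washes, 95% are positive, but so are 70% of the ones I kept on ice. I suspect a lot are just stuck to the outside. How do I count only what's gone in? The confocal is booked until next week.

Quench the outside FITC with trypan blue, which can't enter live cells. Resuspend in cold PBS, add an equal volume of 0.4% trypan blue and read within a few minutes, without washing.

- Run the ice and 37 °C samples with and without quencher. The ice signal should fall close to background; subtract what remains and report median fluorescence alongside percent positive.
- Gate using particle-free cells with trypan blue. It fluoresces red, so avoid PI and 7-AAD.
- Check that spheres alone are quenched, since buried FITC may be protected.

If quenching is incomplete, try trypsin for 5 to 10 minutes and wash, or stain unpermeabilised cells on ice with anti-FITC antibody to flag surface spheres.

FITC dims in acidic phagosomes, so you may underestimate uptake. Labelling with pHrodo, which brightens there, is a good fallback.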